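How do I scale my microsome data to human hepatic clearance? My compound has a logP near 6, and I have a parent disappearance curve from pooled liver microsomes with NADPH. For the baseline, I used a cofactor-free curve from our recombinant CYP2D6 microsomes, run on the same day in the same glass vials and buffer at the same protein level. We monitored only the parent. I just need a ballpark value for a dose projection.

You cannot get a ballpark clearance from these curves, because you do not yet know that the liver microsomes metabolized anything. With such a hydrophobic compound, two preparations can differ in non-metabolic loss by tens of percentage points. Glass and equal protein do not rule that out. The whole gap between your curves could be a recovery difference, which scaling would carry straight into the dose.

For now, record percent parent recovered, with metabolism undetermined. Then repeat the liver pool with and without NADPH, in replicate, and include a blank without microsomes. Compare time zero with the amount added, sample early, and keep extraction uniform.

At each time, calculate 100 × (liver parent without NADPH − liver parent with NADPH) / starting parent. If this depletion clearly exceeds a reproducible background, the paired curves can support a rate for scaling. Otherwise, measure metabolites against authentic standards during linear formation, correcting for background. That rate is a lower bound because you may miss products, so flag this in the projection.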